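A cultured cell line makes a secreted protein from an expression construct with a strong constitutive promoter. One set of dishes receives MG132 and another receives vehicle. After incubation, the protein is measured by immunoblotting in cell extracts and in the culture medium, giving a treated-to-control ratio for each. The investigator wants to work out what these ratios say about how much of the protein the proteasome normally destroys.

Measure the transgene's mRNA in every condition blotted, because the protein ratio depends directly on it.

Protein is made at rate t × m, where t is the translation constant and m is mRNA abundance. It leaves at rate (d + s) × P, through degradation and secretion. At steady state, P = t × m / (d + s). With t and s unchanged, and primes marking treatment:

P′/P = (m′/m) × (d + s)/(d′ + s).

The usual reading assumes that m′/m equals one. However, long, high-dose MG132 can deplete even constitutively driven mRNA. When secretion dominates, the second factor barely exceeds one, so P can fall severalfold, and secreted output, s × P, follows.

Obtain m′/m as 2^(−ΔΔCt), using DNase, controls without reverse transcriptase and stable reference genes. Check the pellet for redistributed protein. If mRNA and protein both fall, degradation remains undetermined. Find a milder exposure that preserves transcript and viability, run a short chase and confirm with epoxomicin. Evidence for this reversal is sparse, and the direction varies between systems.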